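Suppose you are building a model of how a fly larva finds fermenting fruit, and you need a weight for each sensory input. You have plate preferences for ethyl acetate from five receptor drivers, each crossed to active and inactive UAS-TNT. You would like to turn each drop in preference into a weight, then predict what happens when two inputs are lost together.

Those five drops may share something unrelated to your drivers. Merely carrying active TNT can apparently dull attraction, even in backcrossed animals at a dose that saturates wild type. Inactive TNT misses this, so your model would count one defect five times. We don't know how widely it happens, so test active TNT without a driver. Find a concentration where those larvae respond as strongly as the other controls, and remeasure everything there. Credit an input only when silencing lowers preference against both driverless active TNT and driver with inactive TNT. Your weights apply to that concentration alone.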